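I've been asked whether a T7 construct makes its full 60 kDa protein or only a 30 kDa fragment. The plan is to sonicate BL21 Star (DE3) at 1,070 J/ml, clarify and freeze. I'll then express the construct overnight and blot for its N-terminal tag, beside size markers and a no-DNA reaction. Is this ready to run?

One might fear that a fragment would be invisible, but both products would carry the N-terminal tag.

The lysis is forceful, though, and processing beyond an optimum costs output. On a standard small-probe setup, this strain does well frozen directly after 540 J/ml. At twice that energy it loses activity, which an hour at 37°C and a second spin help recover. My extract may well be weaker than it could be.

That would matter if I were reporting yield. My answer comes from where the band runs, and making fewer copies of a 60 kDa protein doesn't move it to 30 kDa. I can expose a faint blot for longer. I'll freeze after the first spin as planned, and read the size against the markers.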